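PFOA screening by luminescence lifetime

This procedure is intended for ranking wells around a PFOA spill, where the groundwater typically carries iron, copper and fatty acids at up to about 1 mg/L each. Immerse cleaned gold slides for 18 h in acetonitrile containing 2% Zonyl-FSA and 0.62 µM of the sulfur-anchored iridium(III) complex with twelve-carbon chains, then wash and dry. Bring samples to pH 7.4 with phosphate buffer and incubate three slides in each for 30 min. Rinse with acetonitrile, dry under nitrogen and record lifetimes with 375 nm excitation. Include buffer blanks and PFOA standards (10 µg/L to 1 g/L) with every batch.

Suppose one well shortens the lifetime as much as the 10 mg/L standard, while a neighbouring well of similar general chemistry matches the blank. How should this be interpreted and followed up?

Let's sketch the surface first. We have iridium complexes anchored to gold and surrounded by fluorosurfactant, which helps shield them from quenching. PFOA can associate with that layer and disturb or displace it, shortening the lifetime. What else in this water could do the same?

We might suspect iron and copper, since both can quench excited states. But 1 mg/L is only about 16 to 18 µM, and phosphate at pH 7.4 leaves little of either as the free ion. We then rinse and read a dry slide, so a metal would have to remain lodged beside the iridium to shorten its lifetime. A small residual effect is possible, but one equal to 10 mg/L PFOA is unlikely.

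Fatty acids could enter the coating, as they share PFOA's carboxylate head and hydrophobic tail. However, 1 mg/L is roughly 4 µM, against 24 µM for that standard. They would need to be about six times as effective as PFOA, although hydrocarbon tails mix poorly with fluorocarbons and the acetonitrile rinse tends to remove them. We also have a useful field check on both suspects, because the neighbouring well has similar chemistry and gives no shift.

Other fluorinated surfactants are more credible contributors, since the film probably can't tell close relatives apart. Beside a known PFOA spill, though, they would more likely affect the exact concentration than which well deserves priority.

We should therefore read the first well as heavily contaminated, on the order of 10 mg/L PFOA equivalents, and prioritise it for containment and LC-MS/MS confirmation with a wider PFAS panel. We send fresh aliquots that have never touched a slide, because Zonyl is itself a PFAS. The neighbour ranks as below this screen's detection limit, which is far above drinking-water limits in the ng/L range, so it also needs LC-MS/MS before anyone calls it clean.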